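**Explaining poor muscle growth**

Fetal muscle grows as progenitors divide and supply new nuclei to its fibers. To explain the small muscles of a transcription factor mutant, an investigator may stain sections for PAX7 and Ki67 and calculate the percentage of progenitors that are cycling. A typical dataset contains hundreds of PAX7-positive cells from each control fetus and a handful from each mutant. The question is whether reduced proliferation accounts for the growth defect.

A progenitor enters this calculation only if its PAX7 signal is detectable. A mutation that lowers PAX7 per cell can leave an unrepresentative handful visible, however well controls stain. Before calculating percentages, optimize detection in mutant muscle. Immerse sections in −20°C acetone for 10 minutes and air-dry for 10 minutes before blocking. Because the benefit is sparsely documented, test acetone, citrate retrieval and their combination on adjacent sections with no-primary controls, checking that Ki67 staining survives. Then recount both genotypes using the treatment that best reveals mutant nuclei.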